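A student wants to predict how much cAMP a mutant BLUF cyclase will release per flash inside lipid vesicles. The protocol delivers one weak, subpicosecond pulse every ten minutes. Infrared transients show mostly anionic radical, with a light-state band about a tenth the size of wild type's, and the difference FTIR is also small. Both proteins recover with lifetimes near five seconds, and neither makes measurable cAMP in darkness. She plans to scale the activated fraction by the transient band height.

Let a pulse convert a fraction p of resting molecules, and let the lit state decay with lifetime τ. After an interval T, a share r = exp(−T/τ) of the lit molecules survives. If f is the lit fraction just after each pulse, repetition gives

f = fr + p(1 − fr), so f = p/[1 − (1 − p)r].

The transient light-state band is proportional to p. When excitations come much faster than recovery, as under bright continuous light, r approaches one and f can far exceed p. That is when a nearly silent spectrum can conceal an efficient enzyme. A population active in darkness could add further turnover while cancelling from difference FTIR.

Here T is 600 seconds and τ is 5 seconds, so r = exp(−120), effectively zero, and f = p. The dark rates leave no pre-activated contribution to add. Her scaling is therefore right: with spectra normalized to the initial bleach, each flash activates about a tenth as much mutant as wild type.

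Integrating the decay gives cAMP per flash = p[E]τv, where v is turnover per lit enzyme at the vesicles' ATP concentration. If v is unchanged, she should expect about a tenth as much product.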